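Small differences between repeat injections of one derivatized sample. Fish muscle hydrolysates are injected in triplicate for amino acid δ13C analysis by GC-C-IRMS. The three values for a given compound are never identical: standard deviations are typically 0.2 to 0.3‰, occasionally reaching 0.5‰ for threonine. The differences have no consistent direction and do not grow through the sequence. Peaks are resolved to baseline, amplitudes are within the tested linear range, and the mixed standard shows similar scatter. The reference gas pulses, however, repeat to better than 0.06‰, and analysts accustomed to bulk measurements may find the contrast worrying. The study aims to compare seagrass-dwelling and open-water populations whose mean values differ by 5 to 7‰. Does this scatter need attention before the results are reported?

No, this is normal precision for amino acid δ13C by GC-C-IRMS, and the results can be reported as they stand. Standard deviations of 0.2 to 0.3‰ are good, and an occasional 0.5‰ for threonine is unremarkable, since its derivative tends to be less stable and often gives a smaller peak. Baseline resolution, amplitudes within the linear range, no drift and similar scatter in the standard all indicate a system working properly.

The reference gas repeats better because it enters the source as pulses of pure CO2, bypassing injection, chromatography and combustion. Each of those steps adds a little variation, as does integrating a narrow peak. The mixed standard is therefore the fair benchmark, and the samples match it.

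The population difference is at least ten times the worst injection scatter. Averaging three injections gives a standard error of about 0.1 to 0.3‰, so variation among fish will probably dominate the comparison, and extra injections would gain very little.

For the report:

- Average the triplicates and treat each fish as one observation, because repeat injections are not independent samples.
- Give the typical and maximum standard deviation for each amino acid, for both the samples and the mixed standard.
- Describe the correction for carbon added during derivatization, and propagate its uncertainty. The correction magnifies injection scatter by the ratio of total carbon to amino acid carbon, so final uncertainties will be larger if these figures are uncorrected.
- Include the reproducibility of a separately hydrolysed and derivatized control tissue if one was run, since this also captures preparation error.

A suitable methods sentence would be: "Samples were injected in triplicate, with standard deviations typically of 0.2 to 0.3‰ and up to 0.5‰ for threonine."

In any remaining runs, mix both populations within each batch so that batch effects cannot mimic a habitat difference. Maintenance is only called for if the standard's scatter rises persistently, values drift or peaks begin to tail.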